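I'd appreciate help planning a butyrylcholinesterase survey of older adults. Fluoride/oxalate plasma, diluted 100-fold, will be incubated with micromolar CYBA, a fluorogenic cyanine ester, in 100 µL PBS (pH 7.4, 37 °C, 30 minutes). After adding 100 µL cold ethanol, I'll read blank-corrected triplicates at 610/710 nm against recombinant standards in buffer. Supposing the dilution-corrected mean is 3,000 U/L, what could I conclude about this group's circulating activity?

Your calibration assumes that the enzyme works as well in diluted plasma as in buffer, so the tube additive matters. Fluoride inhibits butyrylcholinesterase. The inhibition is reversible, which makes the question whether a 100-fold dilution is enough to relieve it.

Typical tubes contain roughly 2.5 mg of sodium fluoride per mL of blood, or about 60 mM, leaving around 0.6 mM after dilution. For comparison, the classical fluoride number test uses about 50 µM to inhibit the usual enzyme by roughly 60%. The exact effect depends on substrate, pH and temperature, but you would have about ten times that concentration, so I would expect substantial inhibition, plausibly severalfold. Your fluoride-free standards won't share it, and neither blank correction nor tight triplicates will reveal it.

A single correction factor would also be unreliable. Underfilled tubes contain more concentrated fluoride, and some inherited enzyme variants resist it, so even the ranking of participants could shift.

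The 3,000 U/L would therefore be residual activity in the presence of fluoride, probably well below the group's true circulating activity. It would not be evidence of low activity due to age, frailty or liver disease, nor could you compare it directly with reference ranges based on other substrates. I would collect serum or heparin plasma instead. If the fluoride samples are all you have, remove the fluoride by buffer exchange and validate recovery against paired serum and fluoride/oxalate samples from a few volunteers before running the survey.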